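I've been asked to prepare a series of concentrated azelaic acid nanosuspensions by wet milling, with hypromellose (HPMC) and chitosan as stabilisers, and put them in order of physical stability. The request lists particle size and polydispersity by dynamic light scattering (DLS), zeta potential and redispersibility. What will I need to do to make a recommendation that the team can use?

My instinct is to reward the smallest, steadiest batch, but all four measurements can look fine with micron-sized needles in the vial. Anything finer than about 400 nm usually has them on leaving the mill, and warm storage brings them out in coarser material. So I need a microscope before I need a ranking.

I'll redisperse each batch and view a thin, undiluted film on a sealed slide at 200× and 500×. I'll do that fresh and after ten days sealed at room temperature and 40 °C, keeping unmilled and day-zero images so I can recognise leftover crystals.

Fine particles might be feeding larger crystals, or drug dissolved by heat might be crystallising as it cools. My slides won't settle that.

For preparation, I'll use 3.0% HPMC, 0.3% chitosan and 0.45–0.55 mm polystyrene beads, running 240 minutes at 4000 rpm with continuous cooling. That prevents needles for ten days at room temperature, though some batches still fail at 40 °C. DLS can follow the size reduction.

Needles over 2 µm will disqualify a batch. I'll order the remainder by DLS drift and redispersibility.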